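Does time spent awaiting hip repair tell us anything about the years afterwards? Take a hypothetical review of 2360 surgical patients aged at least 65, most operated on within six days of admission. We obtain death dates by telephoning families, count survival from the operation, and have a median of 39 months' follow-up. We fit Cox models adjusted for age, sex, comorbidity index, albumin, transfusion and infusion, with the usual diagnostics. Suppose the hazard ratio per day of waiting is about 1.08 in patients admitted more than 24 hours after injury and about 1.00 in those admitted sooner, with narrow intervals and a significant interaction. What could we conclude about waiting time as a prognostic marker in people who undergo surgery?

I start with what this hazard ratio responds to, which is the rate of death after surgery among people who reached surgery. Could having to survive the wait distort it? It would matter if I wanted the effect of delaying everyone admitted, because those who died waiting are missing. But the question concerns operated patients, whose wait is already known when the clock starts, so nobody is credited with guaranteed survival time. Moving the origin by a few days against 39 months of follow-up should also change very little.

Next I ask what I would see if waiting did no harm at all. I could see this same pattern, because patients are often held back for cardiac problems, infection or anticoagulation that a comorbidity index captures imperfectly. That prevents a causal reading, but a marker can be prognostic precisely because it reflects such illness.

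Could telephone follow-up create the signal? Families may misremember a date by days or weeks, which is small on this timescale. Unreachable families matter more, but losses would have to depend on both death and waiting time, and do so differently in the two admission groups. Nothing here suggests a pattern strong enough to produce this interaction.

I would conclude that, among these older surgical patients, a longer wait marks higher subsequent mortality in those admitted more than 24 hours after injury, beyond the adjusted factors. The hazard is about 8% higher per day, or roughly 26% higher for three extra days. In those admitted sooner, the narrow interval around 1.00 indicates little or no prognostic information over the waits observed, mostly up to six days. That reading stands, although it does not show that shortening the wait would lengthen survival.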